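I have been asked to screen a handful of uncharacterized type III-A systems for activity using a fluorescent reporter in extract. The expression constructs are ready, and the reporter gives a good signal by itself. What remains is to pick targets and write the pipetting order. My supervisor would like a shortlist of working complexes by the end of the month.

My instinct is to let each complex build up first, as works well for Cascade. With Csm, though, that can erase repression and drop active systems from my shortlist. I will put every plasmid in at once and start the reader immediately.

Each system also needs several targets near the transcript's start, since a late site alone could hide activity. I will score background-corrected fluorescence against a nontargeting guide. These defaults are only lightly tested, so negatives stay inconclusive, and I will consider preincubating only after comparing both timings with a working guide and matched controls.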